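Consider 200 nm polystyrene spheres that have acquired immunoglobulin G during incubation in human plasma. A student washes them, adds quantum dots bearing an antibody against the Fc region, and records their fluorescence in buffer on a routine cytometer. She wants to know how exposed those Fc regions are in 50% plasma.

Exposure must be measured in plasma itself, where labelling may reach only 5–20% of the buffer value although the epitopes remain attached. Titrate probe to saturation in buffer and in 50% plasma verified as depleted of immunoglobulin G. Read unwashed at about 10¹¹ spheres/mL, so that each event pools many otherwise undetectable spheres, and compare background-corrected plateaus.

Two controls identify the cause. Full staining in buffer after plasma exposure and washing excludes protein loss. Undiminished fluorescence from prestained spheres placed in plasma excludes optical interference. Together they show that plasma impedes binding.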